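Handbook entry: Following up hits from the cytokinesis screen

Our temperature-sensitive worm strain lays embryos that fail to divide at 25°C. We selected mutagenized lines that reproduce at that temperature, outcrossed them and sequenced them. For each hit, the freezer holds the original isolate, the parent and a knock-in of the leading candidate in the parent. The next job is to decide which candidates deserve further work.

The knock-in lacks the isolate's other variants, which may have been needed for survival at 25°C. A true suppressor could therefore look inactive there.

1. Find where the parent starts hatching by cooling in 0.5°C steps, because no standard offset is established.
2. Fix your assay temperatures, from that point through 25°C, before scoring knock-ins. Include every half degree, because the window can be narrow.
3. Score hatched over laid for all three strains together, so they share conditions.
4. Keep candidates that rescue only below 25°C, because they are partial suppressors.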